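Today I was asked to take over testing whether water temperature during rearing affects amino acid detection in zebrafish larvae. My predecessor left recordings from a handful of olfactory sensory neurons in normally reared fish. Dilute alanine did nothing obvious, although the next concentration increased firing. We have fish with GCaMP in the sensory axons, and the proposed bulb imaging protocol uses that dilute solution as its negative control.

I cannot assume that solution is a blank. It might add a spike or so per cell, invisible in these few recordings but detectable where many similarly tuned axons end together. My negative control will be plain bath medium.

To judge the odds, I will take a rate increment Δr consistent with the old confidence interval and concentration curve. If firing is roughly Poisson, its noise is σ = √(r/T), for baseline rate r and counting window T. With N responsive, labeled axons, d′ cannot be expected to exceed Δr√N/σ. Larvae may have few such axons, and I know of little evidence beyond flies, so this needs a pilot dilution series.

I will measure each glomerulus whole, average ΔF/F across deliveries per larva, and see whether it clears medium and climbs with alanine. Mitral cell responses would strengthen the case.

Brighter terminals in one rearing group could reflect synapse number, inhibition or calcium handling. I therefore need firing-versus-concentration curves from both groups before saying their receptors differ.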